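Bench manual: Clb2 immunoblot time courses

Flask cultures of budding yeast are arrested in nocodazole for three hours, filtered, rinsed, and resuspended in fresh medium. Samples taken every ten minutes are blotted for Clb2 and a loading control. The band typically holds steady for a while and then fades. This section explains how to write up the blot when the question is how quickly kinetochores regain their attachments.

1. Label the fading "Clb2 degradation (APC/C activation)". State that attachment is unknown and slippage may predominate, because even after washout, half or more of exiting cells may start degradation with the checkpoint still signalling.
2. Do not treat the lag as reattachment time, since slipping cells also wait.
3. To assess attachment, film Mad2-GFP with Clb2-mCherry from G1, because lysates cannot pair these events within cells. At each cell's degradation onset, Mad2 localization exceeding 1.1 times the G1 maximum indicates slippage. Lower values indicate satisfaction.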